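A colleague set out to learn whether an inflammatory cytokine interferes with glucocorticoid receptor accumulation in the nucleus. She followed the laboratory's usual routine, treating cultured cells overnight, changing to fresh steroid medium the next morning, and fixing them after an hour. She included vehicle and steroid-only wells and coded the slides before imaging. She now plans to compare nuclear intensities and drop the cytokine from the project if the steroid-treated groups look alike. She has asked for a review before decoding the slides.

The imaging is careful, but similar intensities would not justify dropping this cytokine. The morning medium change removed it, so these slides test only whether an effect persists in its absence. Inhibition that takes hours to develop can be undetectable within an hour of withdrawal. For IL-1β in lung epithelial cells, expect nuclear receptor to fall by roughly 30% when exposure continues through the challenge, and by little or nothing with either phase alone.

She should repeat the experiment with four steroid-treated groups, supplying cytokine in neither phase, overnight only, during the challenge only, or throughout. Every group needs the same medium changes, with vehicle and cytokine-only controls alongside.

Within each independent repeat, she should express nuclear intensity as a percentage of steroid alone and calculate (throughout − overnight only) − (challenge only − neither). A reliably negative value indicates more than additive inhibition.

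This pattern is not established for other cytokines, and hers may have lasting effects. The group exposed throughout will let her distinguish a cytokine with no detectable effect from one whose effect was washed away.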